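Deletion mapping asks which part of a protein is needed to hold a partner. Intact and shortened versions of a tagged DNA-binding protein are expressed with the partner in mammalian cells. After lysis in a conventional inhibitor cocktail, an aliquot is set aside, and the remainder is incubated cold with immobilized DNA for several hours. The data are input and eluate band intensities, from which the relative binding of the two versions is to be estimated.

Each eluate intensity results from a chain of events: bait is made, persists in lysate, occupies DNA and captures partner. For unsaturated binding, after background subtraction, the shortened-to-intact comparison is therefore roughly:

Signal ratio = initial bait ratio × survival ratio × DNA capture ratio × partner input ratio × affinity ratio.

Reading signal as affinity assumes that the other four factors equal one. Survival is the factor the aliquot cannot reveal. Truncation can invite selective degradation in the cold, and conventional cocktails scarcely restrain proteasomes. If half the shortened bait disappears, equal affinity can look about twofold weaker. If nearly all disappears, nothing useful remains to normalize.

It follows that loss must be prevented. Include fresh MG-132 at 20 µg/mL (about 42 µM) with the cocktail in every sample, from lysis through binding. This practice rests on little evidence, so test it against DMSO, measuring survival as final/initial tag signal in unseparated reactions. Adjust inhibitors or time until survival approaches one.

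Handle the initial bait and capture factors by matching recovered bait, using a DNA configuration that permits partner recruitment. Finally, since constructs can alter partner expression, calculate bound/input partner for each and subtract the partner-only value. The quotient of these corrected values estimates relative binding.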